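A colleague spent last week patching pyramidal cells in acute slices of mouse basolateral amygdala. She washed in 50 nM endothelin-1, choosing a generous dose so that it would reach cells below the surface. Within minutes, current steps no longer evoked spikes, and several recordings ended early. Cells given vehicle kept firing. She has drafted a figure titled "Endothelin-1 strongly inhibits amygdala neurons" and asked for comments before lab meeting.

The figure cannot support that title. From 1 nM upward, endothelin-1 constricts slice vessels, destabilizes recordings and eliminates spikes, so this silence could reflect movement or injury. Vehicle leaves vessels alone and cannot settle the matter. She should repeat on fresh slices at 200 pM, adding 100 µL of 100 nM peptide per 50 mL. Because that ceiling is approximate, she should confirm that a nearby vessel keeps its width and series resistance stays within 15% for 30 minutes, lowering the dose otherwise. Credible inhibition should be partial, with strong steps still evoking spikes.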